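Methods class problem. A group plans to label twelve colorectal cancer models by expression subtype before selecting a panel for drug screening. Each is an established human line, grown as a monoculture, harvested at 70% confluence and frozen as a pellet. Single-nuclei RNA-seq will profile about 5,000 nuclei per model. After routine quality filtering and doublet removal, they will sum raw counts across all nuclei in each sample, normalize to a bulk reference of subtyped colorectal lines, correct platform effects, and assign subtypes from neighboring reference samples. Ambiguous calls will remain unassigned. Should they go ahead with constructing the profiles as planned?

We want one profile per line that can be compared with a bulk reference, so let's start with what summing might hide. In a tumor, we would be mixing cancer cells with fibroblasts and immune cells, and could call a sample mesenchymal because of its stroma, although findings are mixed on whether pooling all nuclei actually worsens subtype calls. Here we have monocultures, and the reference is also made of cell lines. A line may contain several cell states, but bulk RNA averages over those too, and we are labeling the whole population that will be screened.

Could sampling or culture conditions shift a call? With 5,000 nuclei, even a thousand counts each would give us five million per line, ample for a signature spread over many genes. Harvesting at the same subconfluent density limits differences due to crowding, and summing raw counts before normalization is the appropriate way to approximate a bulk library.

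The most plausible route to a wrong label is that nuclear RNA differs from whole-cell RNA, favoring long, intron-rich and nuclear-retained transcripts. Uncorrected, this could determine which reference samples look nearest. However, much of that bias is gene-specific and shared across lines, which is what the planned platform correction addresses. The correction could itself remove some biology if nearly all twelve lines belonged to one subtype, but nothing suggests such a narrow collection. Residual distortion is more likely to move a borderline line than to reverse a broad expression program, and ambiguous lines will remain unassigned.

We are left with little risk that this construction will mislead the choice of panel. They should go ahead as planned.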